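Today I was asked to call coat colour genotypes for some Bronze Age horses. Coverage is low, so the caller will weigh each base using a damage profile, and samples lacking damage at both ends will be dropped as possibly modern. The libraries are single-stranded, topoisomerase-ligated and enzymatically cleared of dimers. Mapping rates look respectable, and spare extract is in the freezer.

A rushed report could discard authentic horses as modern. Clearing uracil-containing dimers with uracil-DNA glycosylase and APE 1 can wipe out 3′ C-to-T even after strand copying, while sparing 5′ damage, yield and mapping.

That rests on little evidence, so I'll inspect both ends and remake one lopsided library. I'll substitute an abasic dSpacer for the first adaptor's uracil, drop both enzymes and use uracil-tolerant polymerases. Dimers should stay suppressed except at very low input, which dilutions and a blank will check. If 3′ damage reappears, I'll rebuild the others before genotyping.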